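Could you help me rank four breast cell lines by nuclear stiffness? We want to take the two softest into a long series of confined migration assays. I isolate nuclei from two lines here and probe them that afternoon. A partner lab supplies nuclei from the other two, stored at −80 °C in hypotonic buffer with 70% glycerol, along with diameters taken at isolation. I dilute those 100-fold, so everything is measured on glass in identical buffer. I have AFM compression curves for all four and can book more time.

Your first priority is to get all four lines into the same storage condition. Identical buffer does not ensure this comparison is fair, because the supplied nuclei may still have less than half their original volume. Extrapolating the tendency of smaller nuclei to appear stiffer, their moduli could be about doubled. You might then choose your local lines simply because they were fresh.

Start by freezing your own nuclei with the partner's protocol, or request live cells and isolate everything fresh. Meanwhile, estimate stored width as 0.74 times fresh width and stored height as 0.67 times fresh height. Use these estimates only for setup. They rest on little evidence and do not extend to fixed material, frozen whole cells or different media.

Next, split one local preparation and measure at least 20 nuclei fresh and 20 thawed, on glass in the assay buffer. Repeat at the delay you normally leave before probing, since nobody can promise that they recover. Record force curves too, so the fresh half tests the predicted stiffening.

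For every nucleus in the ranking, average its long and short optical axes to get width. Obtain height by subtracting the contact position on adjacent glass from that on the nucleus, because attachment flattens it. If you hold nuclei in wells, size them for the spread of thawed widths and add clearance last.

Then set R to half the width and h to the height, and calculate the adhesive contact radius as √(R(2R − h)). Fit each curve with a two-plate model that includes adhesion. Keep the supplied diameters out of these fits, even if the curves show the usual softer, more viscous shallow response, which can persist in shrunken nuclei.

Finally, compare moduli at one indentation and frequency, and plot them against radius. Choose your two lines from that storage-matched set, confirming close calls with fresh nuclei.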